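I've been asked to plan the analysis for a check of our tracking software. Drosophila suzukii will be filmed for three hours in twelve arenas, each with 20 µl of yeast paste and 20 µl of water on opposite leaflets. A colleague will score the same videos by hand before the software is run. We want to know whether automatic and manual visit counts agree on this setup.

The scorer being swayed by the software isn't a concern, since the manual counts come first.

I do pause at paste versus water. When a control lacks the substance's physical form as well as its contents, the contents get too much credit. These flies frequent even plain agar far more than water, so a claim about yeast would need an agar blank.

But that error requires someone to explain why the flies came, and we're only asking whether two methods count the same events. A visit prompted by a damp lump is as countable as one prompted by yeast.

I'll keep the layout. For each droplet type, I'll plot the automatic-minus-manual difference against the mean count, with one point per arena, and report the bias and spread.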